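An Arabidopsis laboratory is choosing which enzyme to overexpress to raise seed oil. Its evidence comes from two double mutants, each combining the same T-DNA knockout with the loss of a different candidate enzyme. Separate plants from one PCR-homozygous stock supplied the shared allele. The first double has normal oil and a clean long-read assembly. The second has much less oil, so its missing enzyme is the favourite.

The oil difference reflects everything differing between the doubles. Each inherited its own copy of the shared insertion region, and insertion PCR cannot distinguish copies with different adjacent rearrangements. The first assembly therefore leaves the second double unverified.

Sequence that line with long reads and assemble its locus separately. Since coverage scales with copy number, divide depth by the genome-wide median across several hundred kilobases of each flank. Heterozygous duplications give about 1.5, and homozygous ones about 2. Choose the enzyme once low oil recurs with an independent allele of the shared gene.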